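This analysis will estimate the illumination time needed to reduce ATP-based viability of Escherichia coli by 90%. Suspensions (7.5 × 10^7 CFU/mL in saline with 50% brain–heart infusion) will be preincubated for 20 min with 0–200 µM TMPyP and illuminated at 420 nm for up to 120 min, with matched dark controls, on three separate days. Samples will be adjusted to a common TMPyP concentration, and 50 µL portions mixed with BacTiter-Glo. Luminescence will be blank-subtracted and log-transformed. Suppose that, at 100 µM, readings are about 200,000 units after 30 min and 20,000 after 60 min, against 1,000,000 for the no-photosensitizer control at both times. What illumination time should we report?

We will report about 39 minutes at 100 µM TMPyP. The signal is 20% of control at 30 minutes and 2% at 60 minutes, so it falls tenfold over that interval. Reaching 10% takes a further 0.30 log units after the first reading, or about 9 minutes, assuming a log-linear decline between the two points.

TMPyP could conceivably alter how well the reagent lyses cells, but every sample, including the control, is assayed at the same TMPyP concentration, so such an effect should cancel in the ratio. The dark controls cover any effect of prolonged contact. We will interpolate each day's data separately and give the mean time with its standard deviation.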